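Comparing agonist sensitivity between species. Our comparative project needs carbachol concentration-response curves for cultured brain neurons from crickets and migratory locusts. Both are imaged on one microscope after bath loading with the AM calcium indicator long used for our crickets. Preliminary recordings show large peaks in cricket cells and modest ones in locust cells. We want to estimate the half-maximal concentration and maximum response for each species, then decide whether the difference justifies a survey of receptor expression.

Validate one indicator in both species, beginning with Cal-520 AM, before fitting any curves. Several widely used AM dyes are swiftly stored away and ejected by cultured locust neurons. Identical loading can therefore create an apparent species difference that no drift correction will undo.

1. Rinse cultures for 10 minutes in L15 containing 10 mM HEPES at pH 7.3, then incubate in the same medium with 8 µM Cal-520 AM for 90 minutes at 30 °C. Support for this recipe comes from larval locust antennal lobe cells cultured for at least a week, so other preparations need checking.

2. Watch trial dishes for an entire session, with the cricket dye in parallel. Granular staining suggests sequestration, while fading in areas kept dark suggests dye loss. The old dye can stay if it passes every check in both insects.

3. Challenge separate dishes at the start and finish with the ionophore calcimycin at 5 µM. It raises calcium independently of receptors, which makes this the decisive test. Weak responses call for different loading, and weaker late ones may call for shorter sessions.

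4. Image under constant perfusion with low 475 nm light to spare cells and dye. Take a 500 ms frame every 2 seconds, binned 4 × 4.

5. Collect a 10-minute baseline, because some cells are spontaneously active. Repeat 1-minute pulses of 10 µM carbachol with 9-minute washes, confirming matching peaks and full recovery before varying concentration. Avoid acetylcholine, which surface acetylcholinesterase degrades.

6. Close every run with calcimycin to set a common scale. From background-subtracted frames, obtain ΔF/F = (F − F₀)/F₀, where F₀ is pretreatment fluorescence. Convert to 100 × (peak ΔF/F − prestimulus ΔF/F)/(calcimycin peak ΔF/F), and examine cells above roughly 110% for damage.

7. Fit the curves to these values. Only a difference that survives dye validation supports a receptor survey.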